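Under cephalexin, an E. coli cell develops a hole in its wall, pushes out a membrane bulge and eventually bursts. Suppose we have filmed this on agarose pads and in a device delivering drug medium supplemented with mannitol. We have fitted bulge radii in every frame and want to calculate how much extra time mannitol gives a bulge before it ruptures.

Begin with force balance on a spherical bulge of radius R under turgor pressure p. Tension σ satisfies 2πRσ = πR²p, giving σ = pR/2. As the wall defect widens, R increases and drives the membrane toward rupture.

Now add flow. Even a gentle stream can detach the bulge, ending its growth and letting it persist. If a fraction f detaches, the mean lifetime is

T = (1 − f)Ta + fTd,

where Ta and Td are the means for bulges that remain attached and those that detach. Thus T can rise without any mannitol.

Next, split the obvious comparison:

T(mannitol) − T(pad) = [T(mannitol) − T(flow only)] + [T(flow only) − T(pad)].

Only the first bracket reflects mannitol. Measuring it requires a mannitol-free control with identical device, flow rate, drug and medium switch.

Because f may differ between conditions, report it, identifying detachment by a gap or independent motion. Ta alone is also biased, since longer lives allow more detachment. Therefore treat detachment as a competing outcome and show lifetimes with and without it.

Detachment's share of the delay remains unestablished. Look for radius plateaus following separation in your own traces.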